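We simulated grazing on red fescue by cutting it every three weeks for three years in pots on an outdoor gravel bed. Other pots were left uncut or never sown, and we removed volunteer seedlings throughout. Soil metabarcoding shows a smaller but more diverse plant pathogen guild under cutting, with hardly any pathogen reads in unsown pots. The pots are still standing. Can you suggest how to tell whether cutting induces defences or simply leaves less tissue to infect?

There is a third possibility to deal with first: the responding fungus may not live on fescue. Moss persists in old pots despite seedling removal, and its parasites also count as plant pathogens. Unsown pots differ in shade and dampness, so their low counts leave the host open.

Go out and record moss, liverwort and weed cover in every pot. Next, compute (uncut mean − cut mean) for each variant's relative abundance and express it as a fraction of that gap for the whole guild. Check the identity and host range of whichever variants lead. Pyrenophora would be a credible grass pathogen, whereas Eocronartium is described as specific to mosses.

Most importantly, refit abundance and diversity with the dominant taxon removed, and again with all specialists on other hosts removed. Present the estimates alongside your current ones. Knocking back one abundant fungus can itself make the guild look more diverse.

Pursue defences and tissue supply if likely fescue pathogens respond. Otherwise, report the individual taxon's response. Evidence for the moss explanation is thin, so test it by sequencing moss and fescue separately.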